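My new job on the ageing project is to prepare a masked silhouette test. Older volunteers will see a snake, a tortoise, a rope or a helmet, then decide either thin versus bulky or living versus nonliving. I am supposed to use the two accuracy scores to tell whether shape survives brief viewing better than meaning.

Averages could conceal poorly visible thin items. With masked 1, 3, 7 and 9 in practised observers, the judgement grouping the harder digits typically wins, probably through guessing, though shape may need less information. Silhouettes need their own check.

I will compare detection between each question's groups, using about 50 trials per picture and 50% blanks. If it differs, I will run all three tasks across delays and fit per-picture visibility with per-task guessing against per-task visibility. If pictures win by over 10 AICc points, I will say processing need not differ. Otherwise, I will leave the gap unexplained.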